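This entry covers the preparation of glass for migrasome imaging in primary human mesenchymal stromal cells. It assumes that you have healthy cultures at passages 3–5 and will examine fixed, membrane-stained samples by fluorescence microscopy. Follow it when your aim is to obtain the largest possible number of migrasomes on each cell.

1. Apply poly-L-lysine at 5 µg/cm². Edge retraction generates migrasomes even in stationary cells, so selecting fibronectin to promote movement can cost you yield. Poly-L-lysine probably secures the fibres better.
2. Fix about 24 hours after sparse seeding, because attached migrasomes can be lost with longer culture.
3. Photograph every side of each cell, because a stationary cell's fibres can point in any direction.
4. Check median counts against fibronectin controls in three independent experiments, because the preference rests on limited evidence from marrow cells.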